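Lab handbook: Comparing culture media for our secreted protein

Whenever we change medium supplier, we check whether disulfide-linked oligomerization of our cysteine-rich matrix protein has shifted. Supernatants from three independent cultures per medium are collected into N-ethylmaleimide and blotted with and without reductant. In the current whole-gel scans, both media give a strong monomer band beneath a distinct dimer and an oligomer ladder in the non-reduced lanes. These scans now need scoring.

1. Inspect the non-reduced lanes first. If all samples were entirely oligomeric, unequal crosslinking could be invisible, and you would need a matched reductant titration. Here both media give monomer alongside oligomer, so ordinary scoring applies.
2. Divide each non-reduced lane's oligomer signal by its combined monomer, dimer and oligomer signal, because this corrects for differing amounts of secreted protein.
3. Compare the media using one value per culture, because variation between cultures sets the uncertainty. No additional gels are needed, since a shift would already be measurable.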